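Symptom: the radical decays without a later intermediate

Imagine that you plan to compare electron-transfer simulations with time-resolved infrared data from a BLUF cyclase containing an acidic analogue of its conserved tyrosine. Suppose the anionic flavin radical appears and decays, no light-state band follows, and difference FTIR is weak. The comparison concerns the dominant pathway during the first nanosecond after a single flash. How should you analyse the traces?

The standard treatment is to fit the transients and read off the pathway. Its weakness is that it can miss a rare, long-lived state, which matters when judging catalysis under steady light. A claim of inactivity would therefore need dark and illuminated enzyme assays.

Your comparison concerns what most excited molecules do immediately after one flash, which time-resolved infrared measures directly. No activity assay is needed. Fit the radical's rise and decay and the ground-state recovery, report that no light state is detected in that window, and compare those kinetics with the simulations.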